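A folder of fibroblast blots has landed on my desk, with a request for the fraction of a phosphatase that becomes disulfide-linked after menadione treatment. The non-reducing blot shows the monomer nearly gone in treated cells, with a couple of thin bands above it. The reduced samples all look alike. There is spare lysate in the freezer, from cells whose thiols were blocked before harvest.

I cannot assume the vanished monomer moved upward. Most could still be in place, invisible to the antibody until reduced, and DTT in the lysate would restore it either way. Evidence for such masking is thin, so I will check with a diagonal gel. I will separate without reductant, soak the excised lane in DTT (initially 500 mM, 65 °C, 15 minutes), run it across a second gel, and blot. At monomer height, off-diagonal signal divided by the sum of off-diagonal and on-diagonal signal gives my approximate complex fraction.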